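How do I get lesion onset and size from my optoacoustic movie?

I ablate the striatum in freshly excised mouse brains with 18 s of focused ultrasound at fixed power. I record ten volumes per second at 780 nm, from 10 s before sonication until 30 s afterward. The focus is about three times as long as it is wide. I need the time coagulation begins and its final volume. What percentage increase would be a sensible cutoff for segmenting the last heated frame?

I would avoid any cutoff on gain, because the core may finish with less gain than its neighbors. The signal scales with the Grüneisen parameter, absorption and local fluence. Heating raises the first, but coagulation increases scattering, which probably reduces the light reaching the center. The thing to look for is a trace that climbs and then turns down while the ultrasound is still on.

1. Convert every voxel to (S − B)/B, where S is its signal and B its median over your 10 s baseline.
2. Remove voxels that sink as soon as heating starts, since these are probably limited-view artifacts. Keep any that climb first and sink later.
3. With the focus as origin and z along the beam, assign r = √(x² + y² + (z/3)²). The 3 is your focal elongation. Average the traces in 0.25 mm shells, widening them if noise or resolution requires it.
4. Read probable onset from the moment the central trace turns downward.
5. Fit A(1 − exp(−t/τ)) to each shell over the 18 s of heating only, because cooling makes intact tissue fade too. Call a shell lesioned if its rise is interrupted and R² is under 0.95. Make sure it rose above noise, as flat traces also fit badly.
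6. Find the outermost lesioned shell and evaluate V = (4/3)πhr³ at both edges, with h = 3. If it spanned 0.50–0.75 mm, for example, you would report about 1.6–5.3 mm³.

If you move to live animals and motion spoils the fits, flag shells whose slope drops below −5% per second instead, though that rule has very little validation.

Other groups have had mixed results, so section some of your brains to calibrate the cutoffs, and confirm that an unsonicated patch stays flat. Treat the ranges as coarse, since the true edge can lie a shell farther out.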